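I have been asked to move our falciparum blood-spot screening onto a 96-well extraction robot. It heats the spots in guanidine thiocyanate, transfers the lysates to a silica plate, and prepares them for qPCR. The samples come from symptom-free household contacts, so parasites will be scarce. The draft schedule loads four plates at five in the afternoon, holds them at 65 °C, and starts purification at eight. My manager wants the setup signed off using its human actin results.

That schedule gives fifteen hours in hot lysis buffer. Such a hold can take scarce parasite DNA below detection while improving actin, so I could approve a robot that misses the infections we are looking for.

I will program one hour of shaking at 65 °C, running straight into binding, washing and elution. Waiting in a heated queue counts as lysis, so each plate must receive buffer only when its purification slot is assured. Evening plates can wait dry.

For sign-off, I need at least three spots at about 2,000 parasites/mL on the robot and three matching spots lysed for one hour by hand, all amplified in duplicate. Assuming efficient PCR, parasite recovery is about 2^(manual 18S Ct − robot 18S Ct). Two cycles later would mean only a quarter as much, however good actin looked.

The timing rests on one laboratory's cultured parasites, so I will also check known positive field cards. Every routine plate gets a blank and a weak positive, and a failed positive invalidates its negatives.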